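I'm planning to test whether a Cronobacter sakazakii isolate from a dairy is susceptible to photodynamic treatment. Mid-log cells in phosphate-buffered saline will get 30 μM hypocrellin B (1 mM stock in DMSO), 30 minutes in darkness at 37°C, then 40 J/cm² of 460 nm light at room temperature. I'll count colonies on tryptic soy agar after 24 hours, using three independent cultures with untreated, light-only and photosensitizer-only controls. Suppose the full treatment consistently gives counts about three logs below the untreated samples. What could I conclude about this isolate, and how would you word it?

Taking 30 µM from a 1 mM stock puts the cells in 3% DMSO, which is on the high side. Cronobacter should tolerate that for an exposure this short, though, and your photosensitizer-only control carries the same solvent, so any toxicity would appear there. DMSO might modestly affect dye uptake, but it is not a credible cause of a thousandfold kill that needs both dye and light.

With the light-only and photosensitizer-only counts close to the untreated ones, you can conclude that the isolate is susceptible to this photodynamic treatment. I would write:

"Mid-log cells of this dairy isolate of C. sakazakii were susceptible to hypocrellin B-mediated photodynamic inactivation in phosphate-buffered saline. Incubation with 30 µM hypocrellin B (3% DMSO, 30 minutes, 37°C), followed by 40 J/cm² of 460 nm light, reduced colony counts by approximately 3 log₁₀ (99.9%) relative to untreated cells in three independent cultures."

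Follow that with the mean log reduction, its standard deviation and the values for the two single-treatment controls.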